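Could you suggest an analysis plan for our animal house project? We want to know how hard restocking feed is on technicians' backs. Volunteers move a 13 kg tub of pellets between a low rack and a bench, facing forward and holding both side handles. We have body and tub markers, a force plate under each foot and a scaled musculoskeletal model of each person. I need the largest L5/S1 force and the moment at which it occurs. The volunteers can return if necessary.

The usual approach gives each hand F = −(m/2)(a − g), with m the tub's mass, a its acceleration and g the gravity vector, but this assigns the whole weight to the hands while the rack or bench still bears some. Spinal load tends to peak near those transfers. In the first and last quarters of handling, modelled peaks can therefore be up to about 25% too high, arriving early at pickup and late at placement. Welding a simulated tub to the hands has the same flaw.

Since you need both size and timing, bring your volunteers back.

1. Fit a six-axis load cell to each handle, and record it simultaneously with the force plates.
2. Use the tub markers to transform the forces, moments and application points into laboratory coordinates.
3. Apply these as external loads throughout the cycle and run inverse dynamics. Leave out the tub's mass, or you will count it twice.

Meanwhile, you can screen your existing recordings using the formula.

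1. Find pickup and placement from the tub's vertical trajectory. It may start moving before the hands fully support it.
2. Split each handling phase into quarters and extract early and late peaks separately. Both are provisional, however repeatable.
3. With measured ground reactions applied, plot the vertical pelvis residual, the artificial force that balances the model. Its peak should be under 5% of peak net external force, and its root-mean-square (RMS) under 5% of that force's RMS. Watch the peak especially, because RMS can pass despite a brief, large error. Distrust spinal loads at any spike.
4. Report mid-phase loads with more confidence, but never as the task maximum. Describe unverified transfer peaks as uncertain in size and timing, and probably high.

The evidence is limited and laboratories disagree, so compare both calculations on your new recordings instead of subtracting a fixed percentage.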